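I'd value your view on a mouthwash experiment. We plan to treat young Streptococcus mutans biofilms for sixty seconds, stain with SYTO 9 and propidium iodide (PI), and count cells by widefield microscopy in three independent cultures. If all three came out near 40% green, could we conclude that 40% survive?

Your test for damage relies on material that damage can release. Such tests tend to overlook the hardest-hit cells, and do so in every replicate. In fly tissue, cells far into death show little of a stress reporter, probably because dying depletes it, so they seem never to have responded.

Likewise, bacteria without nucleic acids would fail to turn red, and you would underrate the mouthwash. In ethanol-treated Staphylococcus aureus, apparently empty cells can retain SYTO 9 at their edges, where PI doesn't replace it, and pass as live in widefield. Not every lab finds this, and your species needs its own check.

Conclude "at most 40% of imaged cells survive", then examine the green cells by structured illumination, beside untreated and killed controls. Move hollow rings into the damaged count. Look also for red shells around green interiors, which suggest extracellular nucleic acids and, if common, invalidate even that limit. Back any survival figure with colony counts.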